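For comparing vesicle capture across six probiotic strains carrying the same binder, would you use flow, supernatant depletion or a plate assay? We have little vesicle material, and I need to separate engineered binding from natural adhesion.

I'd use flow, provided the vesicles are fluorescent. It needs little material and gives binding per cell. Depletion requires removing a measurable fraction of the input, while plate assays confound capture with how well each strain sticks to the well.

What separates engineered from natural binding is a matched control for every strain, ideally displaying an irrelevant binder on the same anchor, or otherwise carrying empty vector. Subtract each strain's autofluorescence, then report the difference in median signal between binder and control. Ratios alone flatter strains with low natural adhesion. Confirm your best strains by blocking with excess soluble target.

Titrate vesicles on one strain first and choose a dose below saturation. Then use about a million cells in 25 to 50 µL of PBS with 1% BSA for an hour, wash twice and run. Three independent cultures of all six pairs come to 36 samples, so budget for that. Match inputs by cell count, since OD translates differently between species, and gate out clumps.

Stain a parallel sample for the binder's tag, too. It costs no vesicles and shows whether a weak strain simply displays less.

If mammalian vesicles stick heavily to a control strain, their glycoproteins may be binding bacterial lectins, which BSA won't block. Try that pair with and without 50 mM methyl-α-D-mannopyranoside as a competitor, unless your binder recognizes mannose. It may not suit your vesicles or every strain, and sugar-free tubes remain your measure of natural adhesion.

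Depletion is better for your final two strains if total clearance is what matters. If a strain clumps too badly for flow, read washed, resuspended pellets from all six in a black plate.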